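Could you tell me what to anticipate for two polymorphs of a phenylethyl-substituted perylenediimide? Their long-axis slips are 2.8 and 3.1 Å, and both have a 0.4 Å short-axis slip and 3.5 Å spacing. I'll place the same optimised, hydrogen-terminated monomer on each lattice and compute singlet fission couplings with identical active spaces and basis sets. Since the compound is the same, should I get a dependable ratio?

Small errors in crystallographic bond lengths often spoil such comparisons, but using one optimised monomer removes that difficulty.

A ratio, however, cancels only errors that scale both values alike. Removing a substituent has the same effect on each isolated molecule, but its effect on a pair depends on where it sat relative to the partner. That is just what can differ between polymorphs.

Both of yours fall in the range where side-chain hydrogens approach the carbons bearing the neighbour's active orbitals. Those contacts are the probable reason that chains with almost no effect on excitation energies can change couplings up to about twofold. Calculations show that even closely similar packings can respond in opposite senses, though the slips won't tell you which goes up. Expect two plausible numbers whose ratio could be substantially wrong, even to the point of favouring the weaker polymorph.

For a ratio you can defend, keep at least the N–CH₂CH₃ portion of each substituent, because methyl loses the contacts too. Orient it separately for each polymorph to match that crystal, without moving the cores, and check whether the phenyl also approaches the partner. Ethyl has had little validation as a stand-in, so run the complete substituent once for each form at a modest level, alongside the capped version. Enlarge the cap if the couplings differ, and treat the polymorphs as unresolved unless their separation is clearly greater than the error left by trimming.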